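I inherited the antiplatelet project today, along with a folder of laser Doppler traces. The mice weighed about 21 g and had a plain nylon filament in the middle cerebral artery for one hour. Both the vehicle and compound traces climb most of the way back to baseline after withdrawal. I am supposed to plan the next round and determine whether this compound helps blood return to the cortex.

Raising the dose is the tempting first move, but my controls leave almost nothing to rescue. Plain nylon blocks mechanically, so flow largely returns on removal. I need thrombosis that lingers. I will repeatedly dip heat-blunted filaments in 1 mg/ml fibrillar collagen, which activates platelets, and air-dry them, targeting about 5 µg each by batch weighing. That could hold recovery to roughly a third of baseline. Since the evidence is thin, I will confirm a sustained deficit against plain filaments in vehicle-treated mice before retesting the compound.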